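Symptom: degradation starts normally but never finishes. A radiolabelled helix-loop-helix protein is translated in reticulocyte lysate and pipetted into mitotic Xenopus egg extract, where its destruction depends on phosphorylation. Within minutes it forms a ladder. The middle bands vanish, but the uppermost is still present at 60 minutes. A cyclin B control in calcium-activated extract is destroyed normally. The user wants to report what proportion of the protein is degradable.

Reporting the leftover band as an inherently stable pool could underestimate the degradable fraction. Kinases in the lysate may have phosphorylated the protein before the assay began. Where partial phosphorylation signals destruction and hyperphosphorylation protects, such molecules cross the vulnerable stage sooner and more of them survive. This behaviour is documented for just one muscle transcription factor, so test your own protein with a dephosphorylated portion alongside the untreated one.

1. During translation, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. Set aside some of the finished reaction untreated. Incubate another portion with alkaline phosphatase on agarose for 30 minutes at 37°C, using enough beads to collapse the protein to its fastest band. Include a plain-bead mock for heating and adsorption. Avoid soluble phosphatase, which would follow the substrate into the extract.
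3. Spin every portion through a column to clear beads and free label. Match the lysate fraction, since its kinases pass through.
4. Mix 2 µL of each preparation, at similar radioactivity, with 18 µL of one extract at 25°C. Withdraw 2 µL samples from zero to about 60 minutes. Include interphase and proteasome-inhibited reactions.
5. Load the inputs in adjacent lanes, and verify shifts by treating immunoprecipitates with lambda phosphatase.
6. Divide the summed signal of all forms by the time-zero sum, and compare endpoints as well as rates.

Later arrival at the top band and more complete loss after treatment indicate that the translation biased the result. Matching curves mean you can omit the treatment.

To check protection directly, generate the top band in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without the inhibitor. A reversibly protected form persists with microcystin but shifts down and disappears without it.

Repeat in several extracts with a fixed lysate lot and standardized calcium and EGTA. Do not adopt the treatment by default for fractionated ubiquitin ligase assays, which may lack the kinases needed to restore essential phosphates.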